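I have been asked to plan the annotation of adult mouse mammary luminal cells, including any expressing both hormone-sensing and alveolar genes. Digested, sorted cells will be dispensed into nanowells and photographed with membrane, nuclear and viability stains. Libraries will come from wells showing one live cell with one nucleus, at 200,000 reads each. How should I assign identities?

Dead cells would be the first worry, but the viability stain excludes them. More interesting is that I am treating pieces of a once continuous tissue as individuals. If a group goes unresolved, its combined contents look like one unusual member. In droplet work, attached epithelial neighbours probably account for doublet estimates reaching 30% despite sorting. There I would distrust the loading-based rate and compare any mixed cluster with a synthetic blend of its parents.

But a pair has to enter the library unseen, and here every accepted well is shown to hold one cell. This is already imaging-verified isolation. I will apply ordinary quality control, normalize, cluster and annotate by markers, with no added doublet tests for mixed profiles.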